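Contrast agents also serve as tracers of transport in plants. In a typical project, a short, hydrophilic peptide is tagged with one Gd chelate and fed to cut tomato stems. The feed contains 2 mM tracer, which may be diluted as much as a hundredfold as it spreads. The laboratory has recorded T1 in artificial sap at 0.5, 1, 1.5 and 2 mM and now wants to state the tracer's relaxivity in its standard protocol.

The calibration must cover the dilutions that the tracer will undergo. Peptide conjugates can gather into loose assemblies as their concentration rises, even when the solution stays clear. Assemblies rotate more slowly than single molecules and, at low and moderate fields, relax water more effectively. The feed could thus have about twice the relaxivity of the diluted tracer, although the four existing points lie close to a line.

Proceed as follows, at the field and temperature of the imaging experiment.

1. Assay the stock for gadolinium. Dilute it in artificial sap to about 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, omitting any level that will not dissolve.
2. Measure T1 throughout, with several independent preparations of plain sap and of the weakest solutions. At the bottom of the range, a 1% error in the rates can become about 5% in relaxivity. An inaccurate blank adds an error that grows as 1/c.
3. Give every solution its own relaxivity, r1(c) = [1/T1(c) − 1/T1(sap)]/c, using seconds and mM Gd. This is the essential step, since it exposes changes that a regression averages away.
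4. Draw r1 against the logarithm of concentration, including error bars.
5. If the values are constant, fit the usual line and put its slope in the protocol. If they increase, supply the whole curve and state the concentration beside any value quoted. The level region at high dilution describes the unassociated tracer. If the curve is still falling at the last trustworthy dilution, that value is probably an upper limit.
6. To compare tracers, multiply each r1 by the number of Gd ions per molecule, choosing values near the concentration expected in the stem.

Assembly has been deduced from relaxation behavior in a small number of peptides, without direct sizing, and this tracer may show none. If r1 does increase, examine a concentrated solution across field strengths, where even a slight hump around 40 MHz supports slow rotation. Binding to plant tissue may alter relaxivity further, and a sap calibration cannot account for that.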